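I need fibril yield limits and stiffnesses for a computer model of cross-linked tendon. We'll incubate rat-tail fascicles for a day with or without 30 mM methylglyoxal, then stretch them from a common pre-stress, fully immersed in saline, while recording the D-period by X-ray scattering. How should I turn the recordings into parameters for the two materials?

Drying is the usual worry with collagen spacing, but immersion takes care of that. What matters more is that each material will supply its own origin, after treatment. Scaling by a sample's own reference can introduce differences as well as remove them. In protein interaction screens, dividing by expression controls can overcorrect, so that poorly expressed pairs look like binders.

Your origin, D₀, falls by nearly 2 nm under this treatment, against about 2.4 nm of native extension to yield. Feed the resulting strains into a model with one starting period, and cross-linked fibrils will yield at too long a spacing.

So compare D₀ first and, if it differs, enter it separately for each material. Specify the yield limit as absolute D, and stiffness as the maximum slope of smoothed fibril stress against D, in MPa/nm. Derive percentage strain afterwards, as a secondary output.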